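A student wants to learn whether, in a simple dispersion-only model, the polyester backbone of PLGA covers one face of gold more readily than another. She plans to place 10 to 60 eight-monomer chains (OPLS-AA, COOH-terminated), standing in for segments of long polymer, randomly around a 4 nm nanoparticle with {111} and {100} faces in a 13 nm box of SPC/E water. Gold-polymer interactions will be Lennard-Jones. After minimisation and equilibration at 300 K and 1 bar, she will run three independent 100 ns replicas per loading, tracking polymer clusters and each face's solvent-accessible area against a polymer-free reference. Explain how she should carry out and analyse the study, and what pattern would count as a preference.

Eight-monomer chains have far more end groups than long PLGA, so it is worth asking whether their ends could drive adsorption. That would require a strong, specific attraction to gold. Here the acids are neutral and gold acts only through Lennard-Jones terms, so a terminal group binds much like a backbone ester and supplies only a small share of the contacts. The oligomers are reasonable stand-ins for this question.

She should assign surface atoms to {111} or {100} faces once, keeping edges and corners separate, and start each replica from a different random arrangement. The polymer-free reference needs the same equilibration and probe radius. For each face type, she then calculates fractional coverage as 1 − (accessible area with polymer/accessible area in the reference). This normalisation prevents the larger face from winning merely through its size.

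She should plot coverage and cluster sizes against time, average coverage over the final plateau, and take the {111}-minus-{100} difference within each replica. The three replicas provide the uncertainty, since successive frames are correlated. Low and intermediate loadings will be most informative, because both faces may fill at high loading. Cluster tracking will show when a single aggregate has happened to land on one face.

A preference in this model is a higher fractional coverage of the same face type that persists over time, recurs across replicas and unsaturated loadings, and exceeds the scatter between replicas. Differences that change sign among replicas mean that no preference has been resolved.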